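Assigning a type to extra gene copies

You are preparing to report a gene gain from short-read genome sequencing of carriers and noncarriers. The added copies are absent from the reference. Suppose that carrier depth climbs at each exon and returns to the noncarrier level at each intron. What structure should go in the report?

Compare long reads from the same carriers and noncarriers before reporting a retrocopy. Duplicates with introns can leave this short-read profile too. Run a genomic aligner to assess intron coverage, and add a splice-aware GMAP run to catch retrocopies that standard settings can miss.

- For carrier excess over introns and exons, report intron-containing copies.
- For excess only over directly joined exons, report retrocopies.
- For intron excess plus direct joins, report a mixture.
- Without a clear long-read answer, report exon amplification alone.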